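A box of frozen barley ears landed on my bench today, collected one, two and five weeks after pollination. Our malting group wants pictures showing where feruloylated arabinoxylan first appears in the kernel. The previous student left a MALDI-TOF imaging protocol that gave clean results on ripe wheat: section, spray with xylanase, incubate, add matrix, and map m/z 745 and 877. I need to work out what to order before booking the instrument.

The one-week kernels worry me. In wheat, immature arabinoxylan carries so much acetyl that a plain xylanase digest gives a false ferulate picture. A pentose plus an acetyl is two daltons lighter than a feruloyl, so the M+2 isotopes of strong peaks at 743 and 875 fall within about 0.01 Da of my weak targets. Our TOF will merge them. I cannot assume barley behaves identically, but a xylanase-only section from each age will show whether it has ladders in 42 Da steps.

So the key purchase is a CE6 acetylxylan esterase, along with a feruloylated standard to prove that ferulate survives it. If ladders appear, every age gets esterase together with GH11 xylanase. I will desalt both into water, start with 5 U/mL xylanase at 0.3 µL/mm², and allow three hours at 40 °C in saturated humidity, increasing the esterase until the youngest kernels lose their ladders.

The malting group gets a picture only when 743 and 875 have dropped out and 745 and 877 are still there.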